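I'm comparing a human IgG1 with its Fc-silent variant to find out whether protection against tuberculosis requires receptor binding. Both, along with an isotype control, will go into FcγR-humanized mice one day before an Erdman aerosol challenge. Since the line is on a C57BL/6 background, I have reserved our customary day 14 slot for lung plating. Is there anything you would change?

Your day 14 slot was chosen for mice with their own receptors. Untreated humanized animals can run below wild-type lung counts at that point and only catch up around day 28, so all three arms could look alike even if Fc function matters.

Rebook for roughly day 21, giving each antibody at 50 μg intraperitoneally on days −1 and 10. Anti-human IgG should not climb until week four or five. The evidence for this date is modest, so check the early gap in untreated mice of both strains if you can.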